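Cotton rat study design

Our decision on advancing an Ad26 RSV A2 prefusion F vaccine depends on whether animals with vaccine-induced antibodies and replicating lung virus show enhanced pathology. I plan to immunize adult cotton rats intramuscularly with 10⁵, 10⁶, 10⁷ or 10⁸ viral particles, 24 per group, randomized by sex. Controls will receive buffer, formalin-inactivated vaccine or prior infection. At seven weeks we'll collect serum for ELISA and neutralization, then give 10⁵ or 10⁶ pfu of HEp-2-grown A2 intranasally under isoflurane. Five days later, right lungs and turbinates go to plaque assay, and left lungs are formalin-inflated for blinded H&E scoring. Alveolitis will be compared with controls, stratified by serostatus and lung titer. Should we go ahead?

Our decision rests on one particular kind of animal, which has vaccine-induced antibodies and still has virus replicating in its lungs. So we need to ask both whether we could see pathology and whether we will produce those animals.

On detection, day five is a reasonable compromise between peak virus and developing alveolitis, and using separate lungs preserves both readouts. HEp-2 material in the inoculum can provoke inflammation, especially after a crude formalin-inactivated vaccine, but the buffer and prior-infection groups help us interpret that, and a purified vector should prime much less against culture proteins.

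Producing the animals is harder. Cotton rats are only semipermissive for RSV, and their lungs are much easier to protect than their noses. Ad26 prefusion F induces both neutralizing antibodies and T cells, and we are challenging with the matched strain. Any dose that causes seroconversion may therefore clear the lungs, while lower doses may simply fail to prime. We could end up with seropositive, protected animals and seronegative, infected ones, with almost none in between.

The thousandfold dose range helps only if those two thresholds are separated. A tenfold larger challenge may not overcome matched immunity, turbinate virus does not substitute for lung replication, and stratification cannot fill an empty category. Clean histology could then look reassuring without having tested our question.

I would make one change before committing the full study: run a small pilot at the lower vaccine doses, comparing A2 with a subgroup B challenge that replicates well in cotton rats. Antibodies should still bind its F protein but may protect less completely, making breakthrough more likely. We then proceed with whichever dose and strain yield enough seropositive animals with lung virus, using controls challenged with that strain. I am moderately confident that A2 alone carries a substantial risk of leaving the safety question unanswered.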